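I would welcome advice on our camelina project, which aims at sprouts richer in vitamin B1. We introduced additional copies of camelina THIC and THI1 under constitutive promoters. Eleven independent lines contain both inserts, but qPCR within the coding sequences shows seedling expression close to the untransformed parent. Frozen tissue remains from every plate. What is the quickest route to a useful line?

Most people would screen more transformants for higher expression, but that could discard productive plants. Your primers pool native and transgenic RNA. In Arabidopsis, both totals can remain ordinary while free thiamin climbs more than tenfold, apparently through reduced native expression, including THI1, which has no riboswitch.

Whether camelina does likewise needs checking, so use your frozen tissue. Amplify a transcribed region exclusive to each construct, confirming that the parent is negative. Quantify thiamin, its monophosphate, and its pyrophosphate by LC–MS/MS. Choose expressing lines by free thiamin and total B1, reported separately.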